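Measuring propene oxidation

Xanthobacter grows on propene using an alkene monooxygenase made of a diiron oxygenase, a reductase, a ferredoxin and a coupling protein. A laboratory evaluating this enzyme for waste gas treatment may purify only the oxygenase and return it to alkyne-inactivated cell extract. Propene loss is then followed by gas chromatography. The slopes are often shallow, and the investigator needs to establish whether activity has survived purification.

The usual remedy for a shallow slope is more enzyme, but here that can flatten the slope altogether. The extract contributes a limited stock of the other three components. An oversupply of oxygenase is thought to hold scarce partners in incomplete assemblies, so that total turnover declines.

The dose is therefore chosen relative to the extract, beginning at one tenth of its protein mass. For 4 mg of extract protein per vial, a suitable series is 0, 0.1, 0.2, 0.4 and 0.8 mg. As little as 1 mg might conceal a sound preparation. These proportions are borrowed from limited experience with isoprene monooxygenase, and the series must establish the useful range for the propene enzyme.

Subtract the zero-dose rate and plot the remainder against oxygenase mass. The gradient of the initial straight portion is the apparent specific activity for that extract. A downturn suggests overdosing, as does a drop in rate when the largest dose is added to uninhibited extract. A negative result should be accepted only after trying smaller doses or supplementing ferredoxin and coupling protein mole for mole with the oxygenase.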